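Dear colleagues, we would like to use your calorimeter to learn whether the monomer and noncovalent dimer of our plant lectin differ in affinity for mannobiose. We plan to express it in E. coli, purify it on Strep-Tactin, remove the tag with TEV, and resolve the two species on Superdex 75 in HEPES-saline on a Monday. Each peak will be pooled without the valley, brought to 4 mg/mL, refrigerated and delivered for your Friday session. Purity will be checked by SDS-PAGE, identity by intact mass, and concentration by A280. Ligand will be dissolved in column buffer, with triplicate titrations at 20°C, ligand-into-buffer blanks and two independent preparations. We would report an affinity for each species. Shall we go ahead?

Collecting separate gel filtration peaks works well for species that keep their identity, such as different proteins or covalently linked oligomers. A noncovalent dimer and its monomer can interconvert. Two resolved peaks suggest that exchange is slow relative to a column run of roughly an hour, but say little about four days in storage. Bringing both pools to 4 mg/mL also gives them the same equilibrium composition to approach. By Friday they could be nearly identical mixtures, yielding matching affinities even if the two species really differ.

Refrigeration may slow exchange, and some dimers, particularly domain-swapped ones, remain trapped for weeks. Nothing given establishes that here, however. Discarding the valley improves only the starting purity, while SDS-PAGE, denaturing intact mass and A280 cannot distinguish the two states. Independent preparations would simply reproduce the same drift.

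The remaining concerns are smaller. Mannobiose may bind weakly, but 4 mg/mL is roughly 0.1 to 0.3 mM for a typical lectin subunit, which is usually workable with enough ligand. Column buffer and ligand blanks cover mismatch and dilution heats. Superdex contains dextran, which can retard some mannose-binding lectins, but that would mainly distort apparent size and does not by itself prevent separation.

Before fixing the session, run one rehearsal. Concentrate and store both pools exactly as planned, hold them at 20°C for the length of a titration, and examine them by analytical gel filtration, ideally with light scattering, both with and without saturating mannobiose. If each retains its state, go ahead unchanged. If they interconvert, separate them immediately before titration, provided they then remain distinct throughout the run; otherwise, report only an apparent affinity for the mixture. The exchange rate is unknown, but the risk is high enough that species-specific affinities would be unsafe without this check.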